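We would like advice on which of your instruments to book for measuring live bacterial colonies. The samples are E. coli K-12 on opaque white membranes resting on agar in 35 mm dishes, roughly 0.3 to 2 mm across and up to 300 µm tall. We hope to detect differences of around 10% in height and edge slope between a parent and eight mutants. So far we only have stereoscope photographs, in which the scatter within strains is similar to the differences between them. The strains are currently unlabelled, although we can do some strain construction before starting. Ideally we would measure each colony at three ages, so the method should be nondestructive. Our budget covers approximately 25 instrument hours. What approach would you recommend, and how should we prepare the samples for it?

We recommend an optical profilometer, ideally a laser confocal model, which measures unlabelled colonies without contact. Start with a long working distance 20× dry objective and stitch fields, including bare membrane as the height reference. If steep edges lose signal, try optical coherence tomography.

Before booking, check your photographs for lopsided colonies. Motile K-12 can move on membranes even over 1.5% agar, making shapes variable. Unless your mutants concern flagella, delete fliC in the parent and compare outlines at 24 hours, since the benefit may depend on strain and membrane. If they are more uniform, use that background for all nine strains.

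Pour level plates of equal volume, dry them identically and seed well separated single cells on flat membranes. Compare height at matched diameter as well as age. Keep lid-off time brief to limit shrinkage.

Book a three-hour pilot to check repeatability and colony variation. Six colonies per strain across three batches, at three ages, would then take about 19 hours at seven minutes each. That detects 10% differences if variation is around 5%. Otherwise, measure more colonies at one age.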